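A rat that waits an hour after one gram of food seems, per gram, three times as sated as one that waits an hour after three. Yet the first may already have had two grams in its gut. The calculation fixes leftovers at zero, so their effect inflates the score.

In general, whatever a formula wrongly holds fixed contaminates what it estimates.

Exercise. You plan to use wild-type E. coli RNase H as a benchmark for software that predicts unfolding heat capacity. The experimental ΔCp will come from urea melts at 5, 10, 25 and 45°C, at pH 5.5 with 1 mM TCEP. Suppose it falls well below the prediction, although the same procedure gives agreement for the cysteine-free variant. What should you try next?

Solution. The analysis fixes departures from two-state unfolding at zero, so any that occur must alter a free parameter. Such departures correspond to the leftover food, and ΔCp to the satiety score. The error here runs downward, because high cold points flatten the stability curve. You could end up retuning sound software to match a biased benchmark.

Wild-type apparent ΔG plateaus below 15°C, an effect that depends on one cysteine and that TCEP does not remove. Agreement for the variant therefore cannot validate the range. Gut contents can be modelled, but this plateau is unexplained and should be excluded. Add duplicate melts at 15, 35 and 50°C, then refit with lower cutoffs of 5, 10 and 15°C. ΔCp should rise as the plateau points leave. Judge the software against the fit from 15°C upward, and report the excluded points.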